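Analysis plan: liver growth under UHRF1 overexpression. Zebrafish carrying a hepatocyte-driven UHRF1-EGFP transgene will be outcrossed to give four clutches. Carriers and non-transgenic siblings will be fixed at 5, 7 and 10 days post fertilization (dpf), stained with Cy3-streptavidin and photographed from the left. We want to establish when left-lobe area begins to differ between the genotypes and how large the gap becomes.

We will trace carriers by EGFP and siblings by Cy3, provided the labels agree in carriers at 5 dpf. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers lose this staining by 7 dpf while sibling livers retain it. Cy3 outlines alone would exaggerate shrinkage, and excluding unstained larvae could eliminate the older carriers.

Both genotypes will be processed together without peroxide and imaged in both channels at every age. Anti-GFP staining will be used if processing destroys the fluorescence.

For each 5 dpf carrier, we will outline the left lobe independently in each channel, omitting gut and yolk, and calculate d = ln(EGFP area / Cy3 area). Agreement requires that the confidence interval for exp(mean d) stay close to one, relative to the effect sought, and that d be unrelated to size. Otherwise, we will measure histological sections.

This substitution has support from only one model, and later agreement is assumed, so some older livers will be examined anatomically. We will report projected left-lobe area, each group's label and, separately, staining loss.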